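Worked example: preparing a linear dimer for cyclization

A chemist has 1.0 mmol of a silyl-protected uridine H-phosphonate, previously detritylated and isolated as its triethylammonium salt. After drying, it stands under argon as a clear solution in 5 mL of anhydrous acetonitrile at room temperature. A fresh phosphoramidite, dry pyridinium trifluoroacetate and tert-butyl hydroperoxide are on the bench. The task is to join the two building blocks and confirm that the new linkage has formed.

An ordinary activated coupling is the sensible choice here. Isolated triethylammonium H-phosphonates cause trouble when they barely dissolve in acetonitrile. Coupling can then remain poor despite more pyridinium trifluoroacetate or a change to ethylthiotetrazole. For that reason, treatment with dichloroacetic acid and then pyridine is normally retained even after the trityl group is gone. It can improve dissolution, and it leaves a pyridinium salt that probably acts as the activator.

This salt, however, is already fully dissolved at 0.2 M, twice the concentration needed for coupling. There is no solubility problem to correct. Because the solution contains no pyridinium dichloroacetate, an activator must be supplied in the normal way.

1. Dissolve 1.3 mmol of the phosphoramidite in 5 mL of anhydrous acetonitrile under argon. Keep the glassware and reagents dry, since water consumes activated amidite.
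2. Add the customary charge of pyridinium trifluoroacetate, about 2 mmol, to the H-phosphonate solution.
3. Transfer the amidite into the same flask, bringing the H-phosphonate to about 0.1 M. Stir at room temperature for 10 minutes.
4. Examine a sample by phosphorus NMR, excluding air and moisture. The new phosphite triester should appear near 140 ppm, while the H-phosphonate should remain near 0–6 ppm. Allow more time if the reaction is still progressing.
5. Add 3 mmol of tert-butyl hydroperoxide and stir for 30 minutes.
6. Carry out the standard quench, detritylation and cyclization.

Good solubility does not guarantee good coupling, and there is little evidence on how the two routes compare for soluble salts. With an unfamiliar substrate, run these steps on a small portion first, alongside an acid-treated portion, and compare the phosphorus spectra. If the direct reaction stays clear and forms the triester cleanly, proceed with the remainder as written.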